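A process driven past its optimum gives less of what it is meant to make. Today's reading had an example. Dried root in a liquid-nitrogen mill can come out coarser at the top impact rate than at a middling one, possibly because the magnetic field reverses before the impactor completes its stroke. Counting blows says little about the work done.

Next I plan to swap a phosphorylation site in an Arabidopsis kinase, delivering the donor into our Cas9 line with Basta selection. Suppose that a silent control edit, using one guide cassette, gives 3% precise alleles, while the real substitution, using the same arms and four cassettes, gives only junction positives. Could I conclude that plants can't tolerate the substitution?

I would have turned up an already adequate input, which risks overshooting. Cassette number is my impact rate and precise alleles are my fine powder, although no mechanism is shared. At an efficient locus, added cassettes can leave cutting and junction rates unchanged while precise events fall severalfold. I might call a harmless substitution lethal.

Other labs' findings are mixed, so I need to test this. I'll build both donors with one cassette and transform them beside the four-cassette version. I'll screen a few hundred plants each, and count only correct full-length alleles amplified from outside both arms.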